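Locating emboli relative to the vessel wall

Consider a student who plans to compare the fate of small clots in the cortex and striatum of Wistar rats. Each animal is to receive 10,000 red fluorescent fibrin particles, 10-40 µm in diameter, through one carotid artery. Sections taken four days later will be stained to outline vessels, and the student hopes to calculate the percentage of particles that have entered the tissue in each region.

A percentage requires particles to count, and this design is likely to supply none. Such clots are undetectable in both vessels and parenchyma of these rats one day after successful injection. Reports that some persist for a week in mice are therefore a poor guide to timing. A blank section establishes neither removal nor escape into tissue, since even simple loss of label remains possible.

Fibrin should instead be sampled at about one hour, when occluding clots are expected. A small number of green polystyrene beads in the same suspension verifies delivery, and animals with far too few beads are excluded.

Any later endpoint must first be justified in a few co-injected rats examined at 1 and 24 hours. Absent beads call for better injections, while beads alone at one hour call for a label check and earlier sampling. Clots that disappear between these times call for fibrin staining and an early endpoint. Persistent clots permit a longer series.

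To compare the regions over days, the student should inject 15-25 µm beads, sample on days one, three and seven, and report the result as bead extravasation.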